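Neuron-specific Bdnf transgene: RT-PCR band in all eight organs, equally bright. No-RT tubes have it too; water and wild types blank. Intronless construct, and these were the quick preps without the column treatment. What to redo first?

Redo the DNase treatment first. A band without RT, absent from water and wild types, almost certainly comes from genomic transgene DNA. Your intronless construct gives the same product from DNA and cDNA, so this says nothing yet about specificity.

Treat the existing RNA with about 1 unit of DNase per microgram for 30 minutes at 37°C, then clean it up. Test brain and liver first, with and without RT, keeping tail DNA as a positive control. Multicopy arrays sometimes need a second digestion.

If the no-RT band persists, re-extract with on-column DNase, or use 3′ RACE with a transgene-specific primer to select polyadenylated transcripts. Once the controls are blank, repeat all eight organs. Faint signal outside the brain could reflect peripheral neurons, especially in gut.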